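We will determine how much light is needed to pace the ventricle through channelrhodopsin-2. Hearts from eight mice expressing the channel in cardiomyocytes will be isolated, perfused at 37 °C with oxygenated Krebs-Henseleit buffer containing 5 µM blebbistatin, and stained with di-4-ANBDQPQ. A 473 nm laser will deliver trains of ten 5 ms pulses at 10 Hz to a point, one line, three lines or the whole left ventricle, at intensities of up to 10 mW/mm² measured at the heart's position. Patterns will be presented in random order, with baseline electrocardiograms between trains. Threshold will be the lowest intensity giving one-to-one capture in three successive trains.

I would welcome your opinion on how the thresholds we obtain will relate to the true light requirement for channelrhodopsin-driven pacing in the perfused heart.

The main question is whether the additives alter the light requirement. Blebbistatin absorbs blue light and can be photoinactivated, but at 5 µM it screens very little, the pulses are brief, and perfusion replenishes it. The voltage dye absorbs mainly at longer wavelengths and should also attenuate little. Pacing at 10 Hz comfortably outruns an isolated mouse heart's sinus rate, random ordering spreads any drift across patterns, and intensity is measured where the heart sits.

The thresholds should therefore closely reflect the true surface irradiance needed for 5 ms pulses at 10 Hz, being highest for the point and lowest for the whole ventricle.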